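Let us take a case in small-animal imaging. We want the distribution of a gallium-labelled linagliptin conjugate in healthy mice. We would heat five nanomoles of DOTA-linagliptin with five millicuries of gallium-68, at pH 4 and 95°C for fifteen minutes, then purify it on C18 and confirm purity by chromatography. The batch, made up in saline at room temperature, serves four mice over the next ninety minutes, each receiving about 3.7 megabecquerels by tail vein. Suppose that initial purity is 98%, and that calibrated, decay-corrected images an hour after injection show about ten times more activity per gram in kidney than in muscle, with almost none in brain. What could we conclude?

One consideration is whether the injected mass could saturate DPP4 and distort the distribution. Five millicuries is 185 MBq, so each 3.7 MBq dose initially contains roughly 0.1 nmol of conjugate. With a 68-minute half-life, the last mouse needs about 2.5 times as much material. Allowing for preparation losses, doses are roughly 5 to 15 nmol/kg, far below usual pharmacological doses of linagliptin. Some variation in occupancy is possible, but it is unlikely to overturn a tenfold contrast.

Another is whether the initial purity holds for ninety minutes. Gallium-DOTA is kinetically stable in saline at room temperature, and radiolysis at this modest activity should be limited. A large fraction would have to degrade to create the observed pattern, and released gallium would tend to bind transferrin and produce persistent blood activity. Repeat chromatography after the last injection would document stability, but there is little reason to expect failure.

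The images can therefore be taken at face value. One hour after injection in healthy mice, activity from the conjugate is about ten times more concentrated in kidney than in muscle, with negligible brain entry, as expected for a polar DOTA conjugate facing an intact blood-brain barrier. The kidney signal is consistent with renal elimination, binding to the abundant DPP4 of the proximal tubules, or both. Apportioning it would require a blocking dose of unlabelled linagliptin, but the description of distribution stands without that.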